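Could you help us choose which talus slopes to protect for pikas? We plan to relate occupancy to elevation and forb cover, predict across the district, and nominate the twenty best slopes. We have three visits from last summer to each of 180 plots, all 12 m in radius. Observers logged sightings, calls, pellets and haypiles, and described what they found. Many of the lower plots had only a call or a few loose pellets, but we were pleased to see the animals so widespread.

Your low plots rest on single calls and loose pellets, which are just what an empty plot can produce. Calls get misplaced across a boundary that close, and old pellets get judged fresh. Errors of a few percent per sign can approach one false record in ten visits to empty plots. Accepting them can weaken the elevation effect and promote poor slopes.

1. Build a binary record for every sign, plot and visit. Enter zero for old material and calls not clearly inside. Retain pellets, since they are usually the most detectable sign.

2. Grade each detection from its description. Treat confident sightings, fresh mucus-bound pellets (stuck, stacked, perched or clustered), and fresh pellets with a fresh haypile on the same visit as unambiguous. Remaining pellets, lone haypiles and calls are ambiguous.

3. Assign each plot a state z ~ Bernoulli(ψ), with logit(ψ) = b0 + b1·elevation + b2·forbs.

4. Model each sign as y_s ~ Bernoulli(z·p_s + (1−z)·f_s), with its own true detection probability p_s and false detection probability f_s. Unambiguous detections have f = 0 and force z = 1, anchoring the estimates. This step matters most, because separate signs without false detections give much the same answer as pooling.

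5. Use sparing logistic regressions for each p and f, such as season for calls.

6. Fit by MCMC and run posterior predictive checks by sign. Report overall detection, 1−∏(1−p_s), and overall false detection, 1−∏(1−f_s).

7. Rank slopes by predicted ψ, with uncertainty. Repeat with all f at zero, with pooled signs, and without the pellets-plus-haypile rule, which rests on expert opinion.

The model assumes that confirmations are always right and that signs are independent given occupancy. If confirmations are scarce, simplify it and try other priors. Its accuracy is unproven against known occupancy, so revisit slopes whose nomination changes between fits.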